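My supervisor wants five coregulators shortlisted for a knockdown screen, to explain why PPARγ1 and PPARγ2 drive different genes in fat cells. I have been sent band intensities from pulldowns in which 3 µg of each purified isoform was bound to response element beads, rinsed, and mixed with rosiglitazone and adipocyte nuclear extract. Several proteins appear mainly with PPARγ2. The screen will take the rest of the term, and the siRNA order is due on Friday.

Coactivator recovery on DNA beads can peak and then sink as factor increases, even on rinsed, unsaturated DNA. My apparent PPARγ2 partners could therefore reflect too much PPARγ1, whose optimum might be several-fold lower. I don't know whether PPARγ does this, so the order should wait.

I will repeat the entire procedure, halving each isoform from 4 to about 0.06 µg, and follow the established coactivator MED1 against a no-factor lane. I will build the shortlist from fresh pulldowns using each isoform's smallest input that gives near-peak MED1.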